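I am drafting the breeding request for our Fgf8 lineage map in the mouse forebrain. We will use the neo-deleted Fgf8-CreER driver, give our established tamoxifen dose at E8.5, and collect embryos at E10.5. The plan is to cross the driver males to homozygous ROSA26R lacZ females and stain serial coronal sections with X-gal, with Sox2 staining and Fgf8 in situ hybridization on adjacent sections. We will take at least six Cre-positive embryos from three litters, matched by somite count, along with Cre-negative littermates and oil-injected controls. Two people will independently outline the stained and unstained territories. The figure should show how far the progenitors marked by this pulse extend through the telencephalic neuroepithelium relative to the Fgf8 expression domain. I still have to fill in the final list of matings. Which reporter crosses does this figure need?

At E10.5 the telencephalic wall is still mostly dividing neuroepithelium, so the reporter has to be expressed in progenitors for an unstained region to mean anything. ROSA26R meets that need. The locus is broadly active at this stage, and once the stop cassette is removed, descendants keep making beta-galactosidase whether or not they still express Fgf8. A reporter restricted to neurons would miss most of the cells you want, while your adjacent Sox2 sections will show that the labelled territory lies within the progenitor layer.

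The strongest argument for another cross is that a tamoxifen pulse labels only some of the eligible cells, and a more easily recombined reporter might mark more. That would matter if you were claiming to show every descendant of the Fgf8 domain. Your figure concerns the cells marked by this pulse, however, and the dose is already established. A second reporter would give a somewhat different sample of the lineage without being needed to interpret this one. Two days should also be enough for recombination and for detectable enzyme to accumulate.

The driver could mislead you if it disturbed the patterning being mapped. Removing neo deals with the concern that the selection cassette might alter expression from the locus, and crossing to reporter females leaves every embryo with a normal maternal Fgf8 allele. You are also comparing the label with Fgf8 expression in the same embryo, so the reference boundary comes from the same genotype and stage.

The oil-injected Cre-positive embryos will reveal recombination without tamoxifen, and the Cre-negative littermates will reveal background X-gal staining. Somite matching limits differences due to stage, while serial sections and two independent outlines make it unlikely that one awkward plane or one person's judgement sets the boundary.

I am confident that the figure needs only the cross you have planned, Fgf8-CreER males to homozygous ROSA26R lacZ females. Every embryo will inherit the reporter, and about half will carry the driver if the males are heterozygous, so three ordinary litters should supply your six. List that mating for both the tamoxifen and oil groups and submit the request.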